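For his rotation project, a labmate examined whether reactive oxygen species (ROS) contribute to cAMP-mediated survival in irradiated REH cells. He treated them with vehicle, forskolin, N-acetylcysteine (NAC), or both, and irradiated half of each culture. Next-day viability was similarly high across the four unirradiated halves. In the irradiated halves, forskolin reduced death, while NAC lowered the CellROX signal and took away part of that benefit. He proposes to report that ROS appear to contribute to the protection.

His reading is sound. NAC becomes misleading in these leukemia cells when it is paired with 8-CPT-cAMP or the EPAC-selective analog 8-pCPT-2′-O-Me-cAMP, because those mixtures cause apoptosis on their own and so imitate a loss of protection. He raised cAMP with forskolin, which does not have that interaction, and his healthy unirradiated combination agrees. He has no reason to discard the NAC data.

He can proceed with the ordinary analysis. For each treatment, he should calculate radiation-specific killing as 1 − (irradiated viability / matched unirradiated viability). The vehicle value minus the forskolin value gives protection without the scavenger. The NAC value minus the combination value gives protection with it. A smaller second difference, together with the drop in CellROX signal, supports a contribution from ROS.

As with any scavenger result, agreement from a second compatible antioxidant would confirm the interpretation. His report should describe the reversal as partial and name forskolin specifically. Forskolin induces more ROS than 8-CPT-cAMP does, so the conclusion may not extend to other ways of stimulating cAMP signaling.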